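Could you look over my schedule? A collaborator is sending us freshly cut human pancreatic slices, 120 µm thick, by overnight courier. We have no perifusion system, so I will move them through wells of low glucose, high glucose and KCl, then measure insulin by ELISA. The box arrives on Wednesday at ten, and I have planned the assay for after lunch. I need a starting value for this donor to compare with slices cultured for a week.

Human slices secrete less insulin in response to glucose for a while after cutting, and probably after transport too. That weakness belongs to the tissue, so expect it in plates as well. A few hours in buffer do not seem to cure it, and Wednesday's value would make your week-old slices look too good. Move the assay to Thursday.

1. On arrival, start about 24 hours of culture in 35 mm dishes with gas-permeable perfluorocarbon bottoms, coated with collagen and fibronectin. Avoid submerged transwells, which can leave the tissue short of oxygen.
2. Give each dish no more than three slices and 1 mL of BrainPhys with 5.5 mM final glucose, 2% insulin-free B27, GlutaMAX, glutamate, HEPES and antimicrobials. Protect against digestion with soybean trypsin inhibitor (100 µg/mL), aprotinin (10 µg/mL) and chymostatin (10 µg/mL).
3. Use a humidified 30 °C incubator with atmospheric oxygen, and renew the medium every 8–12 hours.
4. On Thursday, shake the slices for 60–90 minutes in Krebs buffer with 3 mM glucose at 37 °C. Approximate a perifusion flush with several buffer changes over another 90 minutes.
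5. Pass them through 3 mM glucose twice, then 16.7 mM glucose, 3 mM glucose and 30 mM KCl. Keep volumes and times equal, and save every supernatant.
6. Divide stimulated insulin by the mean of the first two wells. Those two should agree, and both stimuli should produce clear rises. Check the raw amounts, since basal leakage shrinks the ratio.
7. Repeat the assay identically after a week, and compare it with this donor's Thursday result.

Recovery after shipping is inferred from limited evidence on recovery after cutting, and the plate steps are my adaptation. If you can spare adjacent slices, test some on Wednesday to see what difference the extra day makes.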